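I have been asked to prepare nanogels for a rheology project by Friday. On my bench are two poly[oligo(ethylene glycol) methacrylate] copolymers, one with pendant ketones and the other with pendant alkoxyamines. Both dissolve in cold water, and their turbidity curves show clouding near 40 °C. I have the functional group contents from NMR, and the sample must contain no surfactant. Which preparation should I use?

Most people would mix the polymers in cold water and heat them abruptly. Is there any reason for me to avoid that?

Aqueous heating can fail when an acrylate-bearing polymer needs a small dithiol and an amine to crosslink it. The collapsing chains probably leave those molecules in the water, so the aggregates dissolve on cooling. For that chemistry I would dissolve everything in tetrahydrofuran and drip it into hot water.

My reactive groups, however, are both attached to polymers, and those polymers collapse at the same temperature. Aggregation itself brings ketone and alkoxyamine together to form oxime links. I have no small crosslinker to leave behind, so water will do.

I will make dilute, salt-free solutions, combine them cold at equal amounts of the two groups, and heat promptly to well above the cloud point. While the batch stays hot, I will cool aliquots and measure their size and scattering intensity. Once the particles persist, swell in the cold and shrink on rewarming, I can hand them over.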